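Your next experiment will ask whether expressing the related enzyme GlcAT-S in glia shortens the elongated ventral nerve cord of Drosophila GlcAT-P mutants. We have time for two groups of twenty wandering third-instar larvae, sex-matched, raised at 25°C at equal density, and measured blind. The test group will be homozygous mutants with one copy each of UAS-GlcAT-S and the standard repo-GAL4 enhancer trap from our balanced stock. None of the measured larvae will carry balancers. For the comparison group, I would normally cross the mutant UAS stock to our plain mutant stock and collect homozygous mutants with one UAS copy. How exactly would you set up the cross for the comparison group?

With only one comparison group, you can match either the UAS insertion or the driver, so the choice depends on which is likelier to change cord length by itself. Twenty larvae per group will detect a difference of about 0.9 standard deviations. If length varies by around 10%, which is my guess, an unrelated effect of similar size could pass for partial rescue. Your matching and blinding already deal with sex, stage, density and measurement bias, and balancers are excluded.

Your usual cross matches the UAS insertion. Without GAL4, that transgene should produce only a small fraction of the driven expression. Some leak or an insertion effect is possible, but nothing you describe points to either acting on the cord.

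The driver is harder to dismiss. Standard repo-GAL4 is a recessive lethal insertion in repo itself, so your test larvae have one compromised copy of a major regulator of glial differentiation. They also make abundant GAL4 in nearly all glia throughout roughly five days of development. Glia help shape the cord and ensheathe the growing nerves, and even a normally silent disturbance could matter in this mutant. I cannot say how large that effect is, but your usual cross would attribute all of it to GlcAT-S.

I would therefore cross your balanced GlcAT-P mutant, repo-GAL4 stock to the plain mutant stock. Use virgin females from that same driver stock for both crosses, with mutant UAS males for the test and plain mutant males for the comparison. Select against the larval balancer markers to collect homozygous mutants with one repo-GAL4 copy and no UAS. This leaves a smaller risk from the unmatched UAS chromosome, but removes the more plausible danger of mistaking a driver effect for rescue.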